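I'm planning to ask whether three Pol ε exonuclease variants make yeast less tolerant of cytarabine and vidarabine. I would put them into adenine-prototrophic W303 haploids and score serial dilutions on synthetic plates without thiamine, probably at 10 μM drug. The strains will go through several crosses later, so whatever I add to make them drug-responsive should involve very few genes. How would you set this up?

A quick screen at 10 μM could wrongly pass all three variants as normal. Even in W303 carrying hENT1, thymidine kinase and both drug-activating kinases, losing Pol ε proofreading alone only starts to show near 20 μM. Leaner strains need their own titration.

For the build, place human adenosine kinase and human deoxycytidine kinase together at LEU2, where they will segregate as one unit. On your plates, that pair confers sensitivity to both drugs. Yeast's own uptake delivers enough for the enzymes to act on, so skip the transporter used in labelling strains.

Make a Pol δ proofreading mutant of this parent as your benchmark. Spot both, with a transgene-free strain, in threefold steps on DMSO and about 10–400 μM of each drug, and watch them for five days. If benchmark and parent never diverge, verify that the kinases are expressed, then see whether adding hENT1 helps.

Once a dose inhibits the benchmark and spares the parent, blot your variants to confirm matching levels of both kinases. Score them at that dose and above it, where a mild Pol ε defect has a better chance of showing.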